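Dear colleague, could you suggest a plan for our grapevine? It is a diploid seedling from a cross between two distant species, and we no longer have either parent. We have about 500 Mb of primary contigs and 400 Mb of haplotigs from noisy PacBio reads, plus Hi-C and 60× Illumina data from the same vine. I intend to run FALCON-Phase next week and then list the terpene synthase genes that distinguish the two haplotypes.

A quick run could report genes as absent when the software had merely cut them off. FALCON-Phase normally retains just the aligned stretch of a haplotig, and structurally different haplotypes can lose tens of megabases of unmatched ends.

Begin with purge_dups, purge the haplotigs a second time, and name them for their primaries. Measure length and Merqury completeness.

Then make the essential change. In the placement script, replace each placed haplotig's aligned start and end with zero and its total length, leaving its location on the primary as aligned. Minced length should now nearly equal input length once unplaced haplotigs are counted. This fix has had little testing, so compare an unedited mincing run too, and skip the change if that loses little.

Phase with Hi-C and rerun Merqury on the pooled phases, expecting almost no additional missing heterozygous k-mers.

Annotate the pseudohaplotypes, but derive your list from unzip-style haplotigs aligned against phased primaries, since pseudohaplotypes borrow primary sequence and hide differences. Accept a missing synthase only when depth and reads across its breakpoints agree.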